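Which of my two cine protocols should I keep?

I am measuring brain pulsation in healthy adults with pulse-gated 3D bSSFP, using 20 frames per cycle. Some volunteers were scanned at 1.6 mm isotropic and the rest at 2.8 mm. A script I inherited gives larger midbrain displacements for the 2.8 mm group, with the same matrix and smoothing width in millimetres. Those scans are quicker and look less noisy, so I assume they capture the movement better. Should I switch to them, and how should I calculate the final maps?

Your movies record brightness, which changes when an edge moves slightly, but also when the cerebrospinal fluid signal fluctuates within a voxel that partly contains tissue. Phase-based optical flow, which suits these data, can interpret either change as displacement. It effectively divides a temporal phase change by a spatial gradient, so blur does not necessarily lower the answer.

Keep 1.6 mm, and treat the larger values as suspected bias. Past about 1.8 mm, estimates can rise even with your matched settings. Partial volume is only the suspected cause, and the evidence is too thin to supply a correction. Before combining your groups, run both protocols twice on one volunteer and see whether they differ by more than the repeats do.

For the maps, first pad all volumes to a shared matrix so that the filters match. Spacing survives image padding but changes with k-space padding. Pass each frame through a complex steerable pyramid with six orientations to get responses R, amplitudes A and phases φ. Tile your 20 frames five times, and keep the first four heart rate harmonics of the phase changes Δφ.

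Next, get the spatial gradient from ∇φ = Im(conj(R)∇R)/A², differentiating the demodulated response and restoring its carrier analytically. Solve for the u that minimizes Σ W·A²(∇φ·u − Δφ)², summing over orientations, the two finest levels and a Gaussian window W. Begin with σ = 6 mm, which is 3.75 of your voxels, and convert u to millimetres.

Amplify levels and temporal bands one at a time, retaining those with coherent motion. Enlarge σ until the maps stop changing much, then use those settings for everyone. Mask structures travelling more than 1.5 voxels, such as the basilar artery.

Finally, record heart rates and watch for whole-image flicker, since either can shift amplitudes. Call the output apparent displacement and compare it with DENSE or integrated phase-contrast velocities. In the aqueduct, a convincing waveform can still be roughly tenfold too small.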